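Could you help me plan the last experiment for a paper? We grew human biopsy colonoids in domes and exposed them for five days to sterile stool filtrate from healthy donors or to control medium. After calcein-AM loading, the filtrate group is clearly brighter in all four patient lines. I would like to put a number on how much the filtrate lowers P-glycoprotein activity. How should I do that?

Your signal arises when calcein-AM enters a cell and esterases cleave it before P-glycoprotein (P-gp) removes it. Microbial exposure may increase both proteins, so brighter colonoids could actually be pumping more. Dome cultures also usually export into their own lumen. You therefore do not yet know that activity is lower.

First, compare esterase and P-gp expression, along with initial lysate hydrolysis rates per unit protein. The evidence for induction is limited and comes from colonized mice, so your filtrate needs its own check. Do not divide brightness by those rates.

Get your number from monolayers on inserts, treated as before. Confirm tight barriers and apical P-gp, then measure digoxin transport in both directions, with and without tariquidar. Divide each linear rate by membrane area and initial donor concentration to obtain permeability. Basolateral-to-apical permeability over apical-to-basolateral permeability gives the efflux ratio, which tariquidar should push toward one. Compare that inhibitor-sensitive efflux between treatments within each patient line, and describe the existing images simply as brighter.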